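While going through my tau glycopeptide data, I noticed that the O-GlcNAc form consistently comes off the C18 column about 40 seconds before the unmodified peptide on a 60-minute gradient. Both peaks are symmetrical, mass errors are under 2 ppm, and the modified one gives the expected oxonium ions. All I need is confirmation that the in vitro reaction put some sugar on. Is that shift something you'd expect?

Yes, that shift is what you'd expect. GlcNAc makes a peptide slightly more hydrophilic, so the modified form usually elutes a little earlier on C18, and 40 seconds on a 60-minute gradient is entirely reasonable.

Together with a 203.079 Da addition within 2 ppm and the oxonium ions, it confirms that your reaction put sugar on, assuming the tau started unmodified, as synthetic or E. coli material does. The separation also shows that the later peak is real unmodified peptide, since sugar loss in the source would give a signal coeluting with the glycopeptide.

You don't need another experiment. Save the overlaid extracted ion chromatograms and one annotated MS/MS spectrum as your record. If you quote a percentage from the peak areas, call it approximate, because the glycopeptide often gives a weaker response.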